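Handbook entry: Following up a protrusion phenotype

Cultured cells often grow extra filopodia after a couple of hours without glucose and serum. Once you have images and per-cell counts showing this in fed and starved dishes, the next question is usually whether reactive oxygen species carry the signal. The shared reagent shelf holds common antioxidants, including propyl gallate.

1. Label actin with LifeAct and omit antioxidant antifades. Fascin overexpression can inflate counts, while antifades can suppress them.
2. Starve for two hours with and without 60 µg/mL catalase. This is the deciding comparison, because catalase removes extracellular H₂O₂. Propyl gallate cannot replace it: in starved U2OS cells it increases filopodia, probably by mimicking superoxide dismutase and making more H₂O₂.
3. Incubate fed cells for two hours with and without 0.2 mM H₂O₂, to learn whether peroxide is sufficient. Outside U2OS, titrate a nontoxic dose and confirm that catalase blocks it.
4. If you use 20 µM propyl gallate, include fed, starved, and starved plus catalase dishes, matching the ethanol. An increase that catalase cancels points to H₂O₂.
5. Score number and length separately, since either can change alone. From each experiment's mean counts, calculate the fraction inhibited: (starved − starved with catalase) / (starved − fed).

Suppression by catalase together with induction by peroxide supports H₂O₂ mediation. If catalase fails, intracellular oxidants remain possible. Evidence for the enhancement is limited, so measure it in your cells.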